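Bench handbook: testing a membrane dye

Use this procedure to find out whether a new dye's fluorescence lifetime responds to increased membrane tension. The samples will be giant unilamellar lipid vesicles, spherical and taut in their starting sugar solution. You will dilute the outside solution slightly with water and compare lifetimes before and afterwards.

Neutrophil-like cells can swell without detectably higher tether force, though labs' findings differ and such cells need checking. Taut vesicles have neither folds nor cortex, so swelling does raise their tension.

1. Record starting lifetimes, so each vesicle provides its own baseline.
2. Lower external osmolarity by a few percent, because bilayers tolerate little stretch.
3. Hold dye concentration and temperature steady, since both can affect fluorescence.
4. Exclude leaking vesicles, because pores release tension.
5. Reimage promptly, and treat the intact vesicles as your higher-tension sample.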